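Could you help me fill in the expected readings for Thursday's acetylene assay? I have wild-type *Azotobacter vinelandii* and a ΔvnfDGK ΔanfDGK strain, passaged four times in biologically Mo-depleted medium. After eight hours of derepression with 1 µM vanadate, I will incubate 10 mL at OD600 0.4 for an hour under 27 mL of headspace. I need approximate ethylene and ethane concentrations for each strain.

Plan on roughly 400 ppm ethylene and 2–3 ppm ethane (about 0.6%) for both. Multiply 25 by a rate of 1.8 nmol/min/mL per OD unit, then by OD, culture volume and minutes, and divide by headspace volume.

Entering nearly zero for the mutant could put you off by tenfold to a hundredfold. It accumulates NifDK, plausibly loaded with vanadium cofactor, so even its ethane does not prove that alternative nitrogenase proteins are present. Use cell-free vials for background and blot for NifDK. The supporting evidence is limited, so confirm the range with a pilot vial.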